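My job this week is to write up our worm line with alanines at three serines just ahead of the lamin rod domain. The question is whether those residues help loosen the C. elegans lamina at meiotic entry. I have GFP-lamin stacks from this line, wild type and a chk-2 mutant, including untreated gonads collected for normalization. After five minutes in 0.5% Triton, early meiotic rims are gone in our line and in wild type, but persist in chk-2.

Only three serines are changed, which leaves other sites available for phosphorylation. Those might be enough to let detergent strip the rim even if lamin no longer shifts into the nucleoplasm properly. I therefore can't write "no effect" from the washout, and the untreated gonads deserve an analysis of their own.

I'll pick mitotic nuclei and crescent-shaped transition-zone nuclei from our line and wild type, taking the equatorial slice of each. A projection would put rim signal into the interior. After checking that the interior is brighter than background, I'll use mean intensities to get Q = (rim − background)/(interior − background). Each gonad then yields one number, D, its average transition-zone Q divided by its average mitotic Q.

Wild type should come out below 1. If a direct comparison puts our line closer to 1, I'll conclude that these serines contribute, probably together with others. If D also looks normal, I'll report no detectable effect and propose mutating more sites together. Evidence for this readout is still sparse, so my own gonad-to-gonad variance will set the sample size.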